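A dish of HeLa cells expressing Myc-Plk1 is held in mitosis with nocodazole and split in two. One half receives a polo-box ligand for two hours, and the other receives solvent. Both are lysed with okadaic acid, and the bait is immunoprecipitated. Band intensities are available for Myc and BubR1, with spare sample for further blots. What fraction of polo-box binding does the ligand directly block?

Most people would calculate 1 − F, where F is partner per bait, treated over control. But recovery requires both priming and an unblocked domain, so F ≈ p(1 − b), with p the surviving priming and b the block. For Cdk1-primed BubR1, p can approach one half despite both additives, probably because Plk1 sustains Cdk1. A 50% block then reads as 75%.

Instead, calculate F from phosphorylated PBIP1, which Plk1 primes. Accept b ≈ 1 − F if input phosphorylation holds and a compound-resistant, binding-competent bait gives F ≈ 1. Evidence is sparse and mixed, so test both partners on that bait.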